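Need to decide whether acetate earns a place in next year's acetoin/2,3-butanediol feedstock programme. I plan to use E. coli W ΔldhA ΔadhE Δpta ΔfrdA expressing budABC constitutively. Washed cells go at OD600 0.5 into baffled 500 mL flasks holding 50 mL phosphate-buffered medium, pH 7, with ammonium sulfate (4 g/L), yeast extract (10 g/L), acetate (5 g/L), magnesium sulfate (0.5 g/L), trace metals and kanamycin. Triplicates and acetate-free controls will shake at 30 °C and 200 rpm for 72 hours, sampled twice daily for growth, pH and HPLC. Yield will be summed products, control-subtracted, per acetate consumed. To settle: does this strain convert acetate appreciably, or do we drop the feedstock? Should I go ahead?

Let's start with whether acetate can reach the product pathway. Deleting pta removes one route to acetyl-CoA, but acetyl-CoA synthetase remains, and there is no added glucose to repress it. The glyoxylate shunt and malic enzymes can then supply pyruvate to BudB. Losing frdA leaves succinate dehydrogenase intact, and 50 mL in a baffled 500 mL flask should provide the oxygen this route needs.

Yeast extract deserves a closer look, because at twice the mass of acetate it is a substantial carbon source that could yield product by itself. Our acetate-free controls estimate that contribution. But do cells this well fed have any need to make pyruvate from acetate? If they do not, our controls will reveal a negligible gain without telling us whether the strain or the medium is responsible. We could then reject acetate wrongly.

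The size of that risk and its remedy come from a small set of experiments with these strains and cannot be read off the pathway. At this extract level, cultures grow but acetate adds almost no product. Without supplements, 5 g/L acetate can stall the mutant. Aspartate with vitamins permits both growth and net conversion, while plausible alternatives such as glutamate or succinate do poorly.

Let's therefore switch to defined medium, replacing the extract with about 0.9 g/L aspartate and B vitamins. We should keep 5 g/L acetate and matched acetate-free flasks, and let that comparison decide the programme.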